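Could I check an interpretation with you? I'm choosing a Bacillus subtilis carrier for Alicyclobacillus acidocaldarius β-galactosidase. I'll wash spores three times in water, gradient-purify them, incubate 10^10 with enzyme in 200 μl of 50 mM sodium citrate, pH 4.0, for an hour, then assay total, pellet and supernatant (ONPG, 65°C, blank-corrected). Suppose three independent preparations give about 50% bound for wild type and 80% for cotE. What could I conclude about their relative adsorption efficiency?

Let's start with what we're dividing. Pellet activity over total activity gives the fraction of enzyme bound only if bound and free enzyme work equally well. A cotE spore lacks its outer coat, so enzyme sitting on it could have different activity or access to ONPG, and that error needn't cancel between strains.

How large would it have to be? Suppose both strains really bound 80%. For wild type to read 50%, its bound enzyme would have to work at only a quarter of the free rate, and its total activity would fall to about 40% of the input. We would see that plainly in the totals. ONPG is small, so such severe masking is unlikely anyway. We also have the supernatants, where we measure soluble enzyme in the same buffer for both strains. With equal input and similar totals, 50% versus 20% left free supports a real binding difference.

Next we ask whether 10^10 means the same thing in both tubes. A coat defect can change optical density per spore or colony recovery, so chamber counts are the safest basis. But we would need roughly 1.6 times as many cotE spores if binding were capacity-limited, or four times as many for simple partitioning. Ordinary counting bias is unlikely to reach that. Water washes and a gradient also spare us lysozyme treatment, which would selectively damage cotE spores.

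So, with pellet and supernatant adding up to comparable totals, we can conclude that cotE spores adsorb the enzyme more efficiently under these conditions, capturing about 1.6 times as much per spore. That makes cotE the better carrier for loading at this dose and pH. A single dose doesn't tell us whether affinity or capacity has increased, and we would check retention through washes and reaction cycles before committing to it as a reusable catalyst.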